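When a nanobody binds a purified receptor but fails to stain cells, it is easy to conclude that it recognises the receptor's inner face. Yet some of these small antibody fragments bind the outside perfectly well once a particular drug is present. They can grip drug and receptor together.

Gene regulation offers a similar surprise. A mutant of the cancer protein EWS/FLI can look nearly dead on an isolated DNA repeat, yet work on the natural promoter containing that repeat, possibly with help from nearby factors. In both cases, a sparer test hides an ability that shows up in company.

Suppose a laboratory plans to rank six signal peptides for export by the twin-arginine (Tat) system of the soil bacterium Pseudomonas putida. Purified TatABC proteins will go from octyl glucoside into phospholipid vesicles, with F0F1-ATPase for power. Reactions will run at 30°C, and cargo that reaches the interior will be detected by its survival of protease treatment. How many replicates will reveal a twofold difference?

That calculation assumes that a short list of ingredients can stand in for a whole membrane. If an omitted neighbour supplies a necessary contact, repetition merely measures background more precisely. Here the Tat proteins correspond to the bare receptor or lone repeat, and the missing company may be a lipid. All six signals could look equally useless.

Analogy cannot name that lipid, but in E. coli it is known. TatABC, phospholipids and the ATPase transport essentially nothing without the glycolipid MPIase, which must be restored even to extracts of active membranes. The detergent itself is acceptable.

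Pseudomonas is untested, so a pilot should come first. Fuse some vesicles with liposomes bearing E. coli MPIase and diacylglycerol, to about 5% each of final phospholipid, and others with diacylglycerol-only liposomes. Run intact inverted Pseudomonas membrane vesicles alongside, in case this species needs a different helper. Score protected precursor as well as mature cargo, since the signal may go uncut, and calculate replicates from the scatter in a preparation that demonstrably transports.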